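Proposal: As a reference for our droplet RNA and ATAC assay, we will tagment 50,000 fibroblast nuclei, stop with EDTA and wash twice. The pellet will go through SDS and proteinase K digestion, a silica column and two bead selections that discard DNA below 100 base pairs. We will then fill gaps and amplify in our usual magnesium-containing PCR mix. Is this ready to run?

Review: Magnesium returns here after a stop that relied on withholding it, and a paused reaction can restart if its components remain together. When washed nuclei go directly into droplet RT-PCR, raising MgCl₂ to 4 mM lowers the fraction of reads in peaks, apparently because leftover Tn5 cuts again and free adapters act as primers. That protocol benefits from decoy DNA and an adapter blocker.

Both routes require something to be carried over. Your digestion destroys Tn5, and your cleanups remove the short adapters, so the magnesium meets purified DNA. Neither additive has a job to do. Fill the gaps and amplify as written.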